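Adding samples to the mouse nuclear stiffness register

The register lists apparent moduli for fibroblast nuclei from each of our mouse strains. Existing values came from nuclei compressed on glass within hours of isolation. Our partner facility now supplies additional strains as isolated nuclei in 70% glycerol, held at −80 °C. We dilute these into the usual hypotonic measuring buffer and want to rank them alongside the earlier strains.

Nuclei frozen this way can remain about a quarter narrower and a third lower even after returning to their original buffer. Smaller nuclei tend to read stiffer, so a combined ranking could confuse storage with strain.

1. Bank reference-strain nuclei by the partner's protocol and rank new samples only against those. Matching the buffer alone does not make samples comparable.
2. Measure every nucleus's half-width R and height h, since fresh dimensions may no longer apply. Use √(R(2R − h)) as the contact radius in a two-plate model with adhesion.
3. Hold indentation and frequency constant, because both influence the reading.
4. Graph modulus against R to expose size effects. A rough R^−2.2 trend suggests shrinkage could double the modulus, although that is an extrapolation.
5. Test at least 20 fresh and 20 thawed nuclei from one isolation, including your normal wait after thawing. The shrinkage estimate comes from a single human line and may differ in mice.
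6. Keep these checks even when curves look familiar. A softer, more viscous response at shallow indentation can survive substantial shrinkage.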